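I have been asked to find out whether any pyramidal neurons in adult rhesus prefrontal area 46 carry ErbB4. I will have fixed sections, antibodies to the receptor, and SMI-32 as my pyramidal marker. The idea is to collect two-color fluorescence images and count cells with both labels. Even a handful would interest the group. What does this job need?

A handful is just the result I can't take at face value. In rhesus areas 46 and 24, SMI-32 also stains the dendrites of some large multipolar ErbB4 cells. They are probably interneurons, though unusual or obliquely cut excitatory neurons remain possible. So I need both shape and an independent marker behind any pyramidal call.

I'll pair mouse SMI-32 at 1:2000 with rabbit anti-ErbB4 mAb-10 at 3 µg/ml. Separate sections from the same area will get rabbit anti-neurogranin at 1:2000 with mouse anti-ErbB4 mAb-77 at 3 µg/ml. I mustn't overread a negative there, since it samples other cells, the ErbB4 stain is weaker, and neurogranin misses some principal neurons. I'll check that the large cells still show up. If they don't, I can try holding the ErbB4 antibody and protocol constant, with markers from a different host.

Then I'll take each double-labeled cell to the confocal and follow its dendrites back, looking for a pyramidal soma and a dominant apical dendrite. That is workable, although it hasn't been shown to beat other tests. Stray processes stay unclassified.

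To test identity directly, I'll repeat the SMI-32 pairing with anti-GAD67 from a third host. Nearby pyramidal cells and interneurons will be my controls, and single stains will check bleed-through. I need single planes, because GAD67 terminals ring pyramidal somata too. Signal inside the soma takes a cell off my pyramidal count. No signal, or no double-labeled cells on the repeat, leaves identity unconfirmed. Parvalbumin would tell me less, as some pyramidal neurons express it.

Should a knockout-validated antibody label many plainly pyramidal SMI-32 cells, I'll report pyramidal expression. For sparse overlap, I'll write "pyramidal" when shape and neurogranin both support it, "unresolved" when they conflict, and "multipolar neurons" when neither does, keeping "interneurons" for GAD67-positive cells.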